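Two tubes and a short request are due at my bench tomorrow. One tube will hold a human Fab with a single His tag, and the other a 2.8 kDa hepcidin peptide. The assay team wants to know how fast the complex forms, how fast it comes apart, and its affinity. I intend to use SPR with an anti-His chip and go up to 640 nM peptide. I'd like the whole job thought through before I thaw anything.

The tempting shortcut is to hand every curve to a global 1:1 fit. But some singly tagged Fabs on anti-His chips give a signal that climbs and then sinks while concentrated antigen is still flowing, most noticeably when the antigen is a small peptide. That model has no sinking association in it, so I'll keep any such stretch out and treat the phases individually.

I'll make eight two-fold concentrations, from 640 down to 5 nM, and inject each twice. I'll subtract both the reference channel and a Fab-loaded buffer cycle. That is still worth doing, though a downturn comes straight through it, since a cycle without hepcidin can't mimic something hepcidin causes.

Before fitting, I'll enlarge the 640 and 320 nM traces, because the dilute ones will look fine either way. Wherever a curve turns over, its association window stops short of the turn. Each window gets y = Beq × (1 − exp(−kobs × t)), giving a plateau, Beq, and an observed rate, kobs. Regressing kobs on concentration gives kon as the slope.

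Next I'll fit the wash phase by itself for koff. It should decay to zero, and I'll permit an offset only if the artifact has left the baseline somewhere else. KD is then koff/kon. If the rates are too quick to resolve, I'll get KD alone from a one-site fit of pre-downturn plateaus against concentration. This route is reproducible, though it may not remove all the bias.

If the series gives trouble, I'll lay the raw 640 nM active and reference traces beside the Fab-loaded blank. Hepcidin building up on the reference means changing the buffer or reference, since cropping would just hide the over-subtraction. An active trace dropping faster than the blank during injection means Fab is probably leaving, and I'd confirm the values the team relies on with a firmer attachment.

Tomorrow I'll queue the sixteen injections plus blanks, and export association and dissociation as separate files for fitting.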